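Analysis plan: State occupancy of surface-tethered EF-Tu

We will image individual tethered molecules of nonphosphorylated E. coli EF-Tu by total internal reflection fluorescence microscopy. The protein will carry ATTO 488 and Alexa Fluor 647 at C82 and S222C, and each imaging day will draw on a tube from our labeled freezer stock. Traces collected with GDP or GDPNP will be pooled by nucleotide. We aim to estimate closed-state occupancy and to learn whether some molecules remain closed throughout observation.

The freezer stock matters here because it will have been frozen after labeling. Thawed samples of this construct can unpredictably contain an extra population at efficiencies of roughly 0.9 to 1, despite flash-freezing in glycerol. This rests on informal observation, and its cause is unsettled. Tethering would not undo a change already present in the tube, and pooled traces could make those molecules look like a persistently closed class.

The primary analysis will therefore use freshly labeled, never-frozen protein. We will first build a GDP reference histogram on the same surface, giving each molecule equal weight. It should be reproducibly dominated by the open state, with no distinct population above about 0.9. GDPNP is unsuitable for this check because it promotes real closing.

Every thawed tube will receive its own GDP measurement, with identical incubation and trace selection, before we fit any states. Tubes whose histograms match the reference may contribute data. If the fraction above about 0.9 has risen, we will exclude all traces from that tube and repeat the session with newly labeled protein.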